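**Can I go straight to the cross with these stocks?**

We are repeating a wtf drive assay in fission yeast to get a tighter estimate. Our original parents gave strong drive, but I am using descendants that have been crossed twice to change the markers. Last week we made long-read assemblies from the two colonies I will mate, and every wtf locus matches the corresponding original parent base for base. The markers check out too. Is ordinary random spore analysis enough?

**Best answer**

Yes, it is enough. The usual worry with descendants like these is that a marker cross can also change the wtf family. Gene conversion can move part of the driver into a close paralog, particularly an antidote-only one, creating a suppressor that reduces or conceals drive. When all you have is a pedigree and a PCR of the target, you should sequence those paralogs in both parents.

Your assemblies already answer that question. They come from the very colonies you will mate, long reads distinguish the similar copies, and all the loci match parents known to support drive. No converted allele has appeared, so further Sanger sequencing or paralog deletions would add nothing useful.

Set up several independent matings, plate the spores, and score the intact and deleted alleles alongside an unlinked control marker. Calculate transmission as driver-bearing colonies divided by all colonies scored, and give a confidence interval. If the replicates agree and the control is near 50%, report that estimate without any correction for suppression.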